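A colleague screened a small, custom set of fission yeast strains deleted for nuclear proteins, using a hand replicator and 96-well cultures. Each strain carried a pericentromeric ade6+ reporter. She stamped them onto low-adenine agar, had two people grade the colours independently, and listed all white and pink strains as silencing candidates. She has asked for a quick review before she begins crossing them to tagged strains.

The independent grading was careful, but I would rebuild the list before making any crosses. Agreement that a patch is pink does not show that silencing has weakened. The white strains are reasonable candidates, as either readout picks up strong defects. In the middle of the range, growth without adenine offers roughly four times the proportion of known silencing genes.

She should stamp the entire set in quadruplicate on PMG without adenine, keeping inocula even, and on a supplemented plate to spot poor growers. Wild type, clr4Δ and sir2Δ belong on each plate. About five days at 32°C is a starting point for separating sir2Δ from wild type. Her graders can then assign four levels of growth: strong, intermediate, barely increased and wild type. The upper two levels become the new list, regardless of shade, with no places saved for her earlier pinks.

The case for this is not extensive, so she should compare known-gene fractions across both sets of grades, remembering that a small collection gives noisy fractions. Deletion PCR and RT-qPCR of native repeats should precede the crosses.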